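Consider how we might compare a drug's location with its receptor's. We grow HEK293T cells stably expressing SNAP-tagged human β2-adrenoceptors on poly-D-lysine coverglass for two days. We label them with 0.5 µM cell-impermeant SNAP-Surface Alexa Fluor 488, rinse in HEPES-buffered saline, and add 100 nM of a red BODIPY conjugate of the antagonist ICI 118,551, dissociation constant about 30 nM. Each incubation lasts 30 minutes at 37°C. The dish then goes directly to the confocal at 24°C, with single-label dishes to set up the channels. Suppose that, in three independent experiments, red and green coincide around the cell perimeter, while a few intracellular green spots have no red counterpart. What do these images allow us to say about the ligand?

Let's draw what each colour reports. Green marks receptors that were at the surface during SNAP labelling, wherever they went afterwards. Red marks the conjugate, whether receptor-bound or not. At 100 nM with a Kd of 30 nM, we expect roughly 77% occupancy at equilibrium, so accessible receptors should give a clear red outline. Our single-label dishes deal with bleed-through.

Could that outline instead be BODIPY sitting in lipid? We haven't washed, and a confocal cannot resolve a receptor from the membrane around it. But partitioning would have to outshine a mostly occupied, overexpressed receptor population at only about three times the Kd. A strongly partitioning dye would also tend to stain internal membranes over half an hour. Some background is likely, but it is less likely to dominate, although overlap alone cannot measure its share.

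Now we add the green spots. Since the SNAP dye cannot enter cells, these are probably receptors internalized after labelling. They had 30 minutes at 37°C to do so before the ligand arrived, so we needn't invoke ligand-driven internalization, which is unlikely with this antagonist anyway. Could we take the missing red as proof that the conjugate is impermeant? Poor access is plausible, but weaker binding in acidic endosomes or a signal below detection would look the same.

We can therefore say that the conjugate is located with the receptors at the cell surface, most likely because it binds them, and does not detectably label the small internalized pool under these conditions. That describes the conjugate, and we shouldn't extend it to unmodified ICI 118,551. To establish specificity, we would pretreat a dish with about 10 µM unlabelled propranolol and image at identical settings, expecting the red outline largely to disappear while the green remains.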